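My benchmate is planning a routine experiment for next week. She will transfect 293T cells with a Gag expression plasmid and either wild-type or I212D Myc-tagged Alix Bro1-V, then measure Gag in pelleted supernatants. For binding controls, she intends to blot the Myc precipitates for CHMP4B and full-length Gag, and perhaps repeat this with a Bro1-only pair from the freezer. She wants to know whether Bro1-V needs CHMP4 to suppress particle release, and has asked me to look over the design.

The controls could all look reassuring and still mislead her. Gag offers Bro1-V two attachment points, NC and p6, and one may sustain a pull-down alone. There are only informal grounds for saying that Bro1-V I212D keeps full-length Gag, but by eye it loses Gag lacking p6, which wild type retains. A weakened NC contact is the likely cause.

She should leave the Bro1-only pair in the freezer, because the substitution spares Gag binding in that fragment. With her actual Myc constructs, she should compare recovery of complete Gag, a p6 deletion and an NC deletion in one experiment. Inputs and bait expression must be similar, and wild type must bring down all three.

If the mutant misses one, she can disable each Gag contact in turn in otherwise identical constructs to see which the suppression needs, checking that unaltered Bro1-V still suppresses.

She should favor CHMP4 as the explanation if the two baits bind every Gag version alike. Otherwise she should report that I212D cannot isolate its contribution.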